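A hasty reader of a visual neuron's response to flickering bars might decide that its inputs all watch similarly shaped patches of the scene. Yet each bar stimulates many inputs at once, and models show that their sum can hide important differences. The inputs must be mapped individually.

Likewise, a bacterial biofilm assay dissolves the stain from a well's surface ring together with that from its floor. A strong response on the floor can become a trivial change in the total, unless the regions are examined first. In both cases, addition erases which part did what.

Worked case.

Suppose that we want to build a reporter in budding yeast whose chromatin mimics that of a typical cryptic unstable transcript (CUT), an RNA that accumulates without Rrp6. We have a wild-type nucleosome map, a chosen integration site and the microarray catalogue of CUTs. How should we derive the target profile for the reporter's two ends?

Any "typical" profile merges many loci, and can turn a trait of a few into a faint trait of all. Catalogue entries stand in for the neuron's inputs, and their subgroups for ring and floor. About a fifth of entries are unconfirmed by RNA-seq, probably including stable transcripts, and they dominate a mild 3′ dip. Copying the overall mean would build in an opening that confirmed CUTs don't clearly show.

Unlike ring and floor, these subgroups can't be told apart by eye, so retest each entry before averaging. Sequence wild-type and rrp6Δ RNA, with replicates and strand information, and normalise per ten million mapped reads. Confirm entries that stay about twofold higher in the mutant. Draw separate confirmed and unconfirmed profiles for 500 bp around each end, and take the confirmed profile as the target.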